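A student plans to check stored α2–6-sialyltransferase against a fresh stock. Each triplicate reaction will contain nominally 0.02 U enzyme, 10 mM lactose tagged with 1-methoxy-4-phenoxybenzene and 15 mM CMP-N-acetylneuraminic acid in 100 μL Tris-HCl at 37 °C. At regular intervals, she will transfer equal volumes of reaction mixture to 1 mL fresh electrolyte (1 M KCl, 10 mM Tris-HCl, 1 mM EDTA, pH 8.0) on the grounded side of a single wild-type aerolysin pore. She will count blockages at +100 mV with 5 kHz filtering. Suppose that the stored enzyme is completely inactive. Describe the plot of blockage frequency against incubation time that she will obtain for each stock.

Let's start with what aerolysin counts well, such as short oligonucleotides. Their charge drives capture, and their size and contacts with the pore keep them inside long enough to register. Does our product qualify? Sialylation adds a negative charge, drawing it from the grounded side towards +100 mV, while the aromatic tag adds bulk and interactions that slow its passage.

Now we ask whether anything else would count. Tagged lactose is abundant but neutral, so it lacks that electrophoretic pull and should give few resolved events. The donor and CMP are charged, but they are small and untagged, so we expect mostly passages too brief for a 5 kHz filter, which attenuates events shorter than roughly 0.1 ms. To spoil the comparison, these would have to rival the counts from product formed at millimolar levels, which is unlikely. Any residual donor signal would add a roughly constant baseline, visible at time zero.

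So we expect the inactive stock to give a flat line at or near zero. The fresh stock should start there, rise approximately linearly, then level off as acceptor runs down and CMP accumulates. With 1 μmol of acceptor and nominally 0.02 μmol converted per minute, that plateau should take roughly one to a few hours.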